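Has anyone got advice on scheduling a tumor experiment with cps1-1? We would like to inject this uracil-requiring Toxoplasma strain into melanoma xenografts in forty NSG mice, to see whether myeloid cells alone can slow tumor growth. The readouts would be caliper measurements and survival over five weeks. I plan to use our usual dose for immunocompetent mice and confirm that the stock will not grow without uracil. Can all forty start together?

Start with about four NSG mice and four immunocompetent controls, matched as closely as possible. Your culture check catches revertants and contamination, but it cannot predict survival. The related auxotroph OMP, at 10^6 intraperitoneally, multiplies in Rag1−/− mice and kills them in two to three weeks while still needing uracil. Those mice reportedly tolerate cps1-1, but you have a different host and route, and parasite deaths would ruin your survival curves.

Use the planned dose and schedule, injecting into tumors in the NSG mice and at the equivalent site in controls, which will reject xenografts. Apply humane endpoints and watch past day 21, ideally for your whole five weeks. Count parasites in the tumor and peritoneum of any sick animal. Wash them and culture on fibroblasts for three days with and without 300 µM uracil.

If they grow unsupplemented, replace your stock. If mice sicken although the parasites remain dependent, even at low counts, change the dose or strain and repeat. If the mice tolerate treatment throughout, start the forty.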